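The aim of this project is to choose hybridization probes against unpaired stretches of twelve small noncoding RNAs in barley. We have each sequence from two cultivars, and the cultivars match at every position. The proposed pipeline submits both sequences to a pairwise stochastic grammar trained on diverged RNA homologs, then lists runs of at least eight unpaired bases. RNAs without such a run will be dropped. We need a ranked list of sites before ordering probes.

Probe sites will not be selected from the cultivar pairs. A grammar trained on diverged homologs can overcall pairing in identical inputs, apparently because it takes conservation as evidence of pairing, even in loops. The extra pairs bring no net gain in correct ones, and here they could hide usable sites or eliminate whole RNAs.

1. We will seek a homolog of about 55–80% identity for each RNA and use it as the folding partner.
2. Where only the matching cultivar is available, we will use the single-sequence grammar.
3. Because evidence for the bias is narrow, we will train both grammars on the same structures and fold known RNAs alone, against themselves and against diverged partners. Scoring only the target, we will report sensitivity (correct/reference pairs) and positive predictive value, or PPV (correct/predicted pairs). Overcalling will appear in self-comparison as flat sensitivity with lower PPV, possibly by up to ten points.
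4. We will rank unpaired runs by length using the structures from steps 1 and 2. The cultivar runs will serve only as controls.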